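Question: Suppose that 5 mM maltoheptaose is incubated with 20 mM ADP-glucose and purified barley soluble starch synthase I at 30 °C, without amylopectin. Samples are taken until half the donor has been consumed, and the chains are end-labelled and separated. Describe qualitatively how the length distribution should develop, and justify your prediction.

Model answer: Redistribution by the reverse reaction is a concern once donor is exhausted, but sampling ends with half remaining.

Each product becomes the next substrate, so the standard prediction could fail if growth carried chains into a different mode of reaction. That requires an enzyme whose behaviour switches with length. Barley granule-bound starch synthase is one: for unknown reasons it speeds up and appears to turn processive at eight residues, making maltoheptaose a misleading probe on its own.

The enzyme here, however, is soluble starch synthase I, which releases its product after each transfer and serves as the distributive control in such assays. The ordinary prediction therefore applies. Eight-residue chains appear first, followed by nine and then ten, as the starting peak falls. The profile develops into a broadening bell that moves to greater lengths. By the last sample, 10 mM glucose has been shared among 5 mM chains, giving a mean of nine residues.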